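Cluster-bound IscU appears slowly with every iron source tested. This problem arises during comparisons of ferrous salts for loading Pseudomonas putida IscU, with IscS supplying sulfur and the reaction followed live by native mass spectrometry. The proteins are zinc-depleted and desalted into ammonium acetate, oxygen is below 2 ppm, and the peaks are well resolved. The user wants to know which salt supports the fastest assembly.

The telling detail is the ammonium acetate. It suppresses IscS-driven assembly without spoiling spectra, so slow sulfur delivery may conceal differences between salts. Adding IscS encourages interfering +32 Da adducts.

Repeat in deoxygenated 200 mM ammonium formate, pH 8.0. Because formate also inhibits partially, first test each salt anaerobically at 456 nm in both formate and 50 mM Tris, 150 mM NaCl, pH 8.0, matching concentrations and cuvettes. The initial slope ratio estimates the slowdown for this species. Check that the salts rank consistently, then interpret the mass spectrometry rates only relative to one another.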